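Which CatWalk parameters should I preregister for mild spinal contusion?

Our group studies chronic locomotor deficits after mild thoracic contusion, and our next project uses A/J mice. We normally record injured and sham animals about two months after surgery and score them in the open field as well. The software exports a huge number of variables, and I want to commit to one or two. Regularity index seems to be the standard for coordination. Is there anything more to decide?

For A/J, register girdle support as primary and four-paw support as secondary.

Regularity index is useful when healthy animals follow orderly step sequences that injury then disrupts. Healthy A/J mice come in at roughly 50%, far below the textbook 95–100%, and they also take short strides with abnormal print positions. Against textbook values, even your shams will appear injured. Against your shams, injured mice may appear fine. The way they share time among paw combinations can still change, which makes support the better bet.

Your protocol should cover the following:

1. **Define the outcomes.** Girdle support is the time standing exclusively on the front pair or exclusively on the rear pair, divided by total analyzed time and multiplied by 100. Four-paw support uses time on all four as the numerator.

2. **Confirm them locally.** The evidence is slim and confined to young adult males at about eight weeks. Try a small set of sham and contused A/J mice at your endpoint, especially if you use females, and demote whatever fails to separate them.

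3. **Set the sample size.** From that pilot, take n ≈ 16 × (SD/difference)² per group for 80% power at the two-sided 5% level.

4. **Specify usable data.** Animals must be stepping on their soles. Average a minimum of three unbroken runs from each.

5. **Specify the test.** Compare with A/J shams run at the same time, and do not presume which way support will move. Add a speed-adjusted analysis, since simply slowing down puts more paws on the floor.

6. **Plan for a null.** If Basso scores remain depressed while gait shows nothing, the likely explanation is an insensitive parameter.

Revisit the choice whenever you change strains. Regularity index, diagonal support and print position are reasonable candidates in BALB/c, while print position and hindpaw base of support suit C57BL/6.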